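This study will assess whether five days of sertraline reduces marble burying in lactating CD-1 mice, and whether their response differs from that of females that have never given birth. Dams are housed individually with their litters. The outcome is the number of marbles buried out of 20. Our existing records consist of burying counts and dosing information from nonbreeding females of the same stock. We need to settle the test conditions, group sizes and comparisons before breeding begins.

A dam's count reflects both her treatment and whether her pups are with her. C57BL/6J dams with pups bury about one marble in 20, in familiar or unfamiliar cages, which leaves no measurable room for a decrease. We will therefore test dams without their litters and will not borrow a baseline from our records. The evidence is confined to one strain and another drug, so we will check both assumptions about baseline and dose locally.

1. We will equalize litters to six pups and test on postpartum day 10.
2. Each dam will acclimate alone for 30 minutes on 5 cm of sawdust. Her pups will stay warm in another room, where she cannot hear their ultrasonic calls. Separation time will be constant.
3. We will add 20 marbles and, after 20 minutes, count those at least two-thirds covered.
4. Before the main experiment, we will pilot untreated dams with and without pups. The separated mean minus the pups-present mean will approximate the room for a drug effect.
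5. For 80% power, each group will contain about 16 × (SD / expected difference)² animals. The expected difference must fit within that room.
6. We will select the dose in separated dams. Repeated low-dose citalopram can reduce their burying without affecting nulliparous females, and sertraline might do likewise.
7. Dams and nulliparous females will each receive drug or vehicle. A claim of differing responsiveness will require a state-by-drug interaction. Dams whose litters were removed at birth will control for pregnancy, although they cannot distinguish lactation from pup contact.
8. We will assess sedation using rotarod and activity measurements within each reproductive state, because dams normally move less.

We will interpret a null result only if vehicle dams score well above the pups-present level. We will report burying during pup separation, which may differ from baseline anxiety. If separation proves impossible, we will choose another primary outcome.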